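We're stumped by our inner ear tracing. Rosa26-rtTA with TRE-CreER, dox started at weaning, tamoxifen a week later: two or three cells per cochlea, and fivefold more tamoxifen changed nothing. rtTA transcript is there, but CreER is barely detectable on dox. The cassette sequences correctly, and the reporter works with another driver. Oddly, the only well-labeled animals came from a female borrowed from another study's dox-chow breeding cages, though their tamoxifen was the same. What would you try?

My best bet is that the TRE silenced during development, as it can when left idle. The borrowed female's pups probably got dox as early embryos, keeping it open. Extra tamoxifen can't help without CreER.

Split your own breeders between dox chow (typically 625 mg/kg) from about embryonic day 3 (E3), from mating as a positive control, and from weaning. Continue through tamoxifen, keeping its dose unchanged. Time from the plug, since after about E5 may be too late, though the cochlear window is uncertain. Include early-dox pups without tamoxifen, since prolonged CreER expression, especially from conception, can cause leaky labeling. Genotype the borrowed female too, in case she contributed different alleles.

The runner-up is poor dox entry across the mature blood-labyrinth barrier. To check quickly, culture cochlear pieces from dox-naive weanlings in 1 µg/ml dox for 24 to 48 hours and measure CreER transcript. Strong induction points to delivery, so try 2 g/kg chow.

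If neither helps, switch to Rosa26-CreERT2 or a cell-specific CreER.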